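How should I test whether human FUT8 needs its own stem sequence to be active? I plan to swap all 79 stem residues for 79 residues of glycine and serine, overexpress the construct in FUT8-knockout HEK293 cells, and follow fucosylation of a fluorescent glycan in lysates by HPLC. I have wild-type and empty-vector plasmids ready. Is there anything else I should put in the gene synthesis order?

Yes, order a version with a 44-residue glycine-serine linker. That replacement keeps full activity per amount of FUT8, whereas your 79-residue design loses about half. Both lack the native stem, so your construct alone would have you crediting a sequence that activity doesn't need. A minimal connector is a poor backup, because it leaves almost no activity.

The long flexible chain might put the catalytic domain at an unsuitable distance from the membrane, but that idea hasn't been tested.

Run both linkers beside your two controls in three independent transfections. Divide each lysate's activity by the amount of FUT8 it contains, including clipped forms. Keep the HPLC assay, since the long linker's deficit barely shows in cellular glycosylation.

Expect the 44-residue version to be less abundant, to degrade faster, to associate more weakly with wild-type enzyme and to stay partly in the endoplasmic reticulum. Word your claim around activity, then, and base it on your best replacement. If that one reproducibly equals wild type, report that activity doesn't require the native stem sequence under your conditions.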